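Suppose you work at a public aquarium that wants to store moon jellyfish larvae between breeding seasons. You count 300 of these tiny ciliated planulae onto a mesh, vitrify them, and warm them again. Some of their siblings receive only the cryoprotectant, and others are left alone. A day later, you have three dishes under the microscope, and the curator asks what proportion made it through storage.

You will want to count swimmers and divide by 300. But imagine that one larva breaks into three swimming pieces while two others die. You would score three survivors out of three. Coral larvae can apparently break this way when vitrified, and the pieces look like ordinary larvae, only smaller. That evidence is slim and may not extend to jellyfish, so you check by measuring.

Begin by accepting only bodies with a normal outline that make forward progress. Twirling on the spot doesn't qualify. Next, photograph a random hundred or so from each dish with a scale, keeping the water surface flat. Square half the length, multiply by half the width, and multiply by 4π/3 to estimate volume.

Now overlay the histograms. If the warmed swimmers match the untreated ones, your percentage can stand as survival. If they are far smaller, and cryoprotectant alone doesn't explain it, suspect pieces. Give the curator the percentage and the ratio of median volumes, and say that at most that proportion survived whole.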